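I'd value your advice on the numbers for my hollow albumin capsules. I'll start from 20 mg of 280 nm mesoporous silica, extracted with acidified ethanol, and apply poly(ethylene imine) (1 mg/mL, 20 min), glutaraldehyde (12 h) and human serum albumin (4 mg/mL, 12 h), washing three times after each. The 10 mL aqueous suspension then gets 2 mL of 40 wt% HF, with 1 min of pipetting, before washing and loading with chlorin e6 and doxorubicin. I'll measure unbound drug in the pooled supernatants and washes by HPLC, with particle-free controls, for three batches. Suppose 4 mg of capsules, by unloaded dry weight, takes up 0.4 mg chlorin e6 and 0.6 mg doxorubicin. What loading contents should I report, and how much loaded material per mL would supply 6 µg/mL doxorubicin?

Let's start with the HF, since leftover silica would count as capsule weight. We have about 0.33 mmol of silica, needing 2 mmol of HF, and we supply roughly 45 mmol, at nearly 4 M. The pore walls are only nanometres thick, and hydrated, cross-linked albumin is little barrier to such a small molecule, so a substantial surviving core is unlikely even after one minute. The acid may unfold albumin, but the glutaraldehyde network should hold through that brief exposure.

Next we ask what else removes drug from solution. Poly(ethylene imine) attracts chlorin e6, and residual aldehydes could bind some doxorubicin, but both still count as loading. Tube adsorption, precipitation and light damage could mimic uptake, although we would need to lose roughly 60 µg of doxorubicin to shift its content by one percentage point. Your particle-free controls should reveal losses of that size.

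So we divide by the total loaded mass, 4 + 0.4 + 0.6 = 5 mg, and report 8 wt% chlorin e6 and 12 wt% doxorubicin, stating that basis (they are 10% and 15% relative to unloaded capsules). For 6 µg/mL total doxorubicin, we need 6/0.12 = 50 µg of loaded material per mL, which also supplies 4 µg/mL chlorin e6.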